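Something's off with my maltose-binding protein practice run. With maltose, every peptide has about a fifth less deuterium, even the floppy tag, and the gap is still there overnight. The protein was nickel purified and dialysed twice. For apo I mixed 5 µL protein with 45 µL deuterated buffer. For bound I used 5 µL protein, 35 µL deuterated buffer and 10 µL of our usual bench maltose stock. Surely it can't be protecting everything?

It almost certainly isn't. Assuming your bench maltose is in ordinary water, you've diluted the deuterium. The apo reaction is 45 parts in 50 deuterated buffer, or 90%, while the bound reaction is 35 in 50, or 70%. That predicts 22% less uptake everywhere, including the floppy tag and the overnight plateau, just as you see.

For the repeat, make the maltose stock in your deuterated buffer and use 5 µL protein plus 45 µL labelling buffer for both states. About 1 mM maltose in the bound labelling buffer is plenty, given a Kd in the low micromolar range. Preincubate the protein with 1 mM maltose for 10 to 15 minutes too, adding the same volume of plain buffer to the apo sample. Keep pD, temperature and quench conditions matched, and alternate the injections.

A single short time point in triplicate will confirm the fix before you commit to a full series. The tag should now overlay between states, with protection concentrated in a subset of peptides, particularly around the binding cleft. If the tag still differs, compare fully deuterated controls run through each workflow to check for unequal back exchange.

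You can still get a rough preview from the existing data by multiplying the bound uptake values by 90/70, or about 1.29. Differences that survive are candidates for real protection, though I'd use the repeat for anything you report.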